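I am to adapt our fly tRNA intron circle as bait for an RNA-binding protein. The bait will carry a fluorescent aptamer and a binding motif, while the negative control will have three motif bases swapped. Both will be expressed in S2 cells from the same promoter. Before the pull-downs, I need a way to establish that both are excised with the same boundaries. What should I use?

What I am really comparing is two closed loops with slightly different sequences. A loop has no free ends and may hold on to structure that a linear strand would lose. Its progress through a gel could therefore reflect shape as well as size.

My three swapped bases sit within the loop. If the control ran high on a urea gel, I would be tempted to call it longer, blame a misplaced cut and rebuild a correctly spliced construct. Two bands might make me distrust the bait too.

Yet a handful of substitutions can reproducibly retard this kind of circle with its junction intact, and a doublet can yield just one junction sequence. Folding or modified bases probably explain this, although neither has been shown. The evidence is too narrow to tell me whether my control will shift.

So I will read the boundaries directly. I'll predict both circles, reverse transcribe both RNAs, amplify with outward-facing primers and sequence several clones of each. Then I'll align them to their own precursors and look for added exon or missing intron bases. Only if I find those will I write that cleavage has changed.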